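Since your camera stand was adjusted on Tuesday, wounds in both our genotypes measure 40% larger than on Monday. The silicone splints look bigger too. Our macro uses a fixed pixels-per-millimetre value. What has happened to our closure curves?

The camera almost certainly ended up closer to the mice, or the zoom changed, so your macro is applying the old scale to magnified images. The splints cannot have grown, which gives it away. Your curves have an artificial upward step from Tuesday, making closure look slower in both genotypes, but you can recover them from the photographs.

- Confirm it by measuring splint diameter in pixels on several Monday and Tuesday images. A 40% increase in area corresponds to about an 18% increase in diameter. You may find a little more, because real healing overnight will have hidden some of the magnification.
- Recalibrate each image from a ruler at wound height, if there is one, or from the splint. Measure a spare splint with callipers, and divide the diameter in pixels by that diameter in millimetres. If the ring looks oval from tilt, use its longest axis.
- Correct the existing areas by multiplying each by the square of the old pixels-per-millimetre value over the square of the new one. You don't need to retrace, although you should rerun the macro if it uses size filters. Avoid simply dividing by 1.4, which would erase any real change between Monday and Tuesday.
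- Recalculate percentage closure from the corrected areas, keeping the originals and a note of the correction. Where a splint is missing or distorted, use the median scale from the other images in that session.

The step should then disappear. If some remains, compare the outlines with the photographs, since altered lighting or focus can shift where the macro finds the wound edge.

Hold off comparing genotypes until this is done, especially if surgery dates were staggered, because Tuesday will fall on different wound days for different mice. From now on, include a ruler level with the wound in every frame and have the macro take its scale from that, so moving the stand won't matter.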